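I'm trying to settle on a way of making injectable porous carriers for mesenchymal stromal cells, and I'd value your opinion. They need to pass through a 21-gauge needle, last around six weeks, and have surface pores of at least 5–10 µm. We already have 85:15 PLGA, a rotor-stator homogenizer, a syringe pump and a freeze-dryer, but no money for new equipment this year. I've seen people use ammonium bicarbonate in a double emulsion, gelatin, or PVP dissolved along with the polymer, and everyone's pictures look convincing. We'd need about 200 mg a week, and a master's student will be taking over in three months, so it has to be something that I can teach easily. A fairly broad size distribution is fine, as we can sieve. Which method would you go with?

I'd go with the ammonium bicarbonate double emulsion, which gives large, open pores and is easy to teach. Your 85:15 PLGA should last six weeks.

- Homogenize 2.5 mL of fresh 5% bicarbonate into 500 mg of PLGA in 8 mL of dichloromethane, starting at 5,000 rpm for a minute.
- Pour immediately into 300 mL of 0.1% PVA and stir in the hood for at least four hours.
- Wash, sieve to 100–200 µm and freeze-dry. One or two batches should cover each week.

For larger pores, homogenize more gently or use 10% bicarbonate. Gelatin is my fallback, though it needs warm leaching, while PVP often gives smaller pores. Prewet with 70% ethanol and rinse before seeding, and test injection with cells attached, since loaded beads clump.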